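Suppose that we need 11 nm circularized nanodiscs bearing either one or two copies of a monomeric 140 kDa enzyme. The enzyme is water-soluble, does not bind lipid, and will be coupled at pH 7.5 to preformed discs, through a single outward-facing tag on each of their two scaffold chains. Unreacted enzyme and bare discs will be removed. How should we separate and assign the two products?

Size exclusion suggests itself, but it means inferring a count from overall size. That inference fails when adding one part removes another, so that the changes offset. A barrel channel embedded in a circularized disc is such a case. Its two-copy discs can emerge after its one-copy discs, and together with one-copy discs from a smaller scaffold, probably because the second copy takes the place of lipid within a fixed perimeter.

Such an exchange requires the protein to occupy the bilayer. Our enzyme hangs outside the belt, so each copy adds substantial bulk and evicts nothing.

We can therefore use ordinary size exclusion. Choose a column that resolves particles of several hundred kilodaltons, and collect the earlier product as two-copy discs and the later as one-copy discs.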